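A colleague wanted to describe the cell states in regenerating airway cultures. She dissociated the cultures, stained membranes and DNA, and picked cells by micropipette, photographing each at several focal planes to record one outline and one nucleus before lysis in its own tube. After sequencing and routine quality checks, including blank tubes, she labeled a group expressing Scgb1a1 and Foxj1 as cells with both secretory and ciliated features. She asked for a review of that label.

Most people would first annotate the group from its markers, and here that is correct. Mixed epithelial profiles become suspect when undigested neighbors can enter a reaction unseen, as happens in droplets even after sorting. In that setting, one would compare the group against an average of its two candidate parents. Her photographs, however, establish that every library began with one cell, so attached pairs cannot explain the pattern. She should keep the descriptive label and continue with ordinary differential expression. Whether these cells later become ciliated is a separate question.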